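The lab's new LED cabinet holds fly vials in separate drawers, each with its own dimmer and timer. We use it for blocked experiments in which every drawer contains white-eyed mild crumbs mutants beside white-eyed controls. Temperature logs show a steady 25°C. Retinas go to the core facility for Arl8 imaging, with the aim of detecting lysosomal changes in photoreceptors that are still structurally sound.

People usually turn the dimmers down to spare white eyes, which risks suppressing this light-dependent phenotype.

1. Start at 2,100–2,500 lux at vial height, because even normal Arl8 alignment requires bright days to appear reliably.
2. Run five cycles of 12 light and 12 dark hours, because uninterrupted light makes controls cluster too.
3. Inspect control rows and mutant rhabdomeres in a trial drawer, because LED spectra vary. This allele should stay intact for ten days.
4. Establish brightness and duration separately for other mutants, because some degenerate within days even with dark nights.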